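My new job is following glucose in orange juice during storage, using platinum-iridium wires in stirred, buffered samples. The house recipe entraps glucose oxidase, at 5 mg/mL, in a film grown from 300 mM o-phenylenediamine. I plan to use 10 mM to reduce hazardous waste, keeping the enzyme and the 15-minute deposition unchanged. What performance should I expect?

I'm thinning the material that does the trapping, while keeping its cargo constant. That sounds like more cargo per unit of film, but a coating can close over completely having caught very little.

Here the cargo is the enzyme, so vitamin C should stay blocked while the glucose signal may collapse. The little vitamin C that gets through would then count for much more, and I might read its decay during storage as glucose loss.

I should be prepared for roughly fiftyfold lower sensitivity, possibly because less enzyme is carried down with precipitating polymer. The richer enzyme-to-monomer ratio is no protection. Results differ between laboratories, so I'll make four wires at each concentration and compare glucose slopes and responses to juice-level ascorbate. Unless the dilute set holds up, I'll keep 300 mM and cut waste with a smaller bath. At that strength, 1 mg/mL enzyme should suffice.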